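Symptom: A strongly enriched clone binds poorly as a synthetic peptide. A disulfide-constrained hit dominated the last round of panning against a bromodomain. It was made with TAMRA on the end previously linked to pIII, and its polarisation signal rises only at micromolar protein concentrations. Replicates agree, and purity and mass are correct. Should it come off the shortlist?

Most people would repeat the titration, then blame phage avidity. Repeating it only retests the same conjugate. A dye differs chemically from pIII and may obstruct binding where the fusion was tolerated, hiding nanomolar affinity. Evidence on how commonly this happens is thin, so test your peptide directly.

Order it without dye and measure it by surface plasmon resonance. If funds allow, also titrate a version with TAMRA on the opposite end. Much tighter binding in either form implicates the original label. Remove the hit only if the unlabelled peptide is weak too.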